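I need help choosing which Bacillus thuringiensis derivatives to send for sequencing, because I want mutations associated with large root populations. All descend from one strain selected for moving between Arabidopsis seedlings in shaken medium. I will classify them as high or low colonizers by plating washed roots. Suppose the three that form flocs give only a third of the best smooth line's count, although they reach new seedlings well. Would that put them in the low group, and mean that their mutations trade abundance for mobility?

That result would show fewer CFU recovered after washing, which is not enough to assign your groups. Aggregating B. thuringiensis can build biofilms thicker than the root itself, and most of that mass can shear off during handling. Your floc formers would probably be underrated, and the mutation analysis would inherit the error.

Settle the classification first.

1. Grow a floc former and the best smooth line side by side, and image the roots before lifting them.
2. Rinse gently and identically in fresh medium. Add clumps shed during lifting to the rinse fluid, and image the roots again.
3. Disperse and plate roots and rinse separately. Confirm dispersal by microscopy, because surviving clumps and chains lower CFU.
4. Plate the culture liquid, and estimate the volume that travels with a seedling. Corrected rinse CFU equals total rinse CFU minus that volume times the culture's CFU per milliliter.
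5. Divide corrected rinse CFU by the sum of root and corrected rinse CFU to get the share lost.

If the floc former loses a much larger share and restoring it changes the order, your grouping is biased. The first remedy to try is classifying every line on the combined count. If losses are small or similar and dispersal is complete, keep the washed counts.

Score mobility separately. Put a gently rinsed, colonized seedling beside a sterile one in 300 µl of fresh MSNg in a 48-well plate. Shake at 90 rpm and 21°C for 48 hours. Rinse the new seedling, vortex it vigorously for 5 minutes with 100 µl of glass sand in 1 ml of 0.9% NaCl, and count CFU per millimeter of root.

Good spread cannot correct the first count, since these lines might simply attach less firmly and disperse better. Choose your sequencing groups after counting what comes off, and record spread as its own trait.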